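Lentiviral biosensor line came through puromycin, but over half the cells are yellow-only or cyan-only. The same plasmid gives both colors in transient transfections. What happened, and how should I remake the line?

This is almost certainly recombination between the two fluorescent protein genes. CFP and YFP are nearly identical in DNA sequence, and reverse transcriptase can switch between them, deleting the sensor in the middle and leaving one cyan or yellow protein. The puromycin gene survives, and transient transfection looks fine because it involves no reverse transcription.

To confirm, PCR across the sensor from genomic DNA, with the plasmid as a control. Recombinants give a shorter band.

If your cells tolerate transfection or electroporation, I would remake the line with piggyBac:

1. Move the unchanged sensor into a piggyBac vector and sequence the whole plasmid.
2. Cotransfect fresh parental cells with transposon and transposase at about 3:1, using roughly 2 µg total per well of a six-well plate. Include a well without transposase to show when unintegrated plasmid has gone.
3. Start puromycin after 48 to 72 hours at your established dose, and select for 7 to 10 days.
4. At about two weeks, sort moderately bright cells on the diagonal of CFP against directly excited YFP. Don't gate on the FRET channel, which CFP bleeds into.
5. Check the response to a known activator and inhibitor, and freeze early stocks.

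If the cells need lentivirus, have one fluorophore synthesized with synonymous codon changes that break up long stretches of identity. Check the alignment yourself, since ordinary codon optimization can leave the two genes very similar. Infect at an MOI of about 0.3 and sort as above. A donor of unrelated origin, such as mTFP1, also avoids the problem, but means revalidating the sensor.

If you need cells sooner, you may be able to rescue double-positive clones from the current pool. The deletion happens during infection, so intact copies should remain stable. Check each clone by PCR and by its response, because a cell carrying separate cyan and yellow recombinants looks double positive but reports nothing.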